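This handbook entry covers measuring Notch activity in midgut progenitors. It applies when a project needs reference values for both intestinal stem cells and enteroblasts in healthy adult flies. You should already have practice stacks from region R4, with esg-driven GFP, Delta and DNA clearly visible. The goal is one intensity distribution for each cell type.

Most people reach for Su(H)GBE-lacZ, which labels enteroblasts but leaves the weak Notch activity of stem cells undetected.

1. Use E(spl)mβ-lacZ, because it reveals that weak activity alongside the strong enteroblast signal. This choice matters most.
2. Include reporter-free flies to establish background, and reporter flies with Notch RNAi to test Notch dependence. Use esg-Gal4 with temperature-sensitive Gal80, shifting adults from 18°C to 29°C for up to a week. Match temperature and reporter dosage.
3. Stain for Delta, β-galactosidase and DNA. Call Delta-positive progenitors stem cells and Delta-negative ones enteroblasts, since both express lacZ.
4. Expose for stem cells so that they clear background. Add a cross-calibrated lower exposure if enteroblasts saturate.
5. Average within eroded three-dimensional masks to reduce spillover, then subtract the matching reporter-free median.
6. Keep values continuous, because cutoffs lose dim cells. Interpret them qualitatively, as linearity is unproven.
7. Verify that RNAi reduces stem cells to near background. Because it also removes enteroblasts, confirm signal in isolated normal stem cells.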